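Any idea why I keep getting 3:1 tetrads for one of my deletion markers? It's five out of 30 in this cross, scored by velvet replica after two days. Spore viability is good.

Five in 30 is more than you'd expect from gene conversion at most loci, so I'd suspect the replica scoring first, particularly if the extra spore is always marker positive.

- Carryover is the likeliest cause. A heavy velvet transfer can look like growth at two days, especially on old or weak plates. Use fresh plates and a lighter transfer, or replicate again from the first selective plate. If you have three negatives instead, a slow-growing deletion may have transferred poorly or need another day or two.
- Some colonies may be mixed. Cells from a neighbor can make a sensitive colony score as resistant, though this should sometimes affect your other markers too. Purify them and space the spores farther apart.
- The parent may have a second copy of the cassette. An unlinked copy would give mostly 3:1 and some 4:0 tetrads, so your numbers fit a linked one better. Backcross and keep a verified single-copy spore, or remake the deletion.
- It could be real gene conversion. A few percent is usual, but loci near strong hotspots can reach your rate. You'd generally see both 3:1 and 1:3, with everything else segregating 2:2, and there is nothing to fix.

The quickest test is to streak all 20 spores from the master plate to single colonies and retest them lightly on fresh selective medium beside both parents. If they return to 2:2, it was scoring or mixing. For any that stay 3:1, run PCR for a deletion junction and the wild-type ORF. A resistant spore with the ORF and no junction was misscored or has a cassette elsewhere, three clean deletions indicate conversion, and both alleles in one purified spore suggest disomy or diploidy. If the marker is dsdAMX, go straight to PCR and include any other spores you plan to use, since D-serine plates can miscall more often than antibiotic plates and a retest may repeat the error.

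Check mating type and your other markers in those five as well. If they also depart from 2:2, you probably picked false tetrads, and a gentler digestion will help keep asci together. Meanwhile, you can carry on with the 25 that segregated normally.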